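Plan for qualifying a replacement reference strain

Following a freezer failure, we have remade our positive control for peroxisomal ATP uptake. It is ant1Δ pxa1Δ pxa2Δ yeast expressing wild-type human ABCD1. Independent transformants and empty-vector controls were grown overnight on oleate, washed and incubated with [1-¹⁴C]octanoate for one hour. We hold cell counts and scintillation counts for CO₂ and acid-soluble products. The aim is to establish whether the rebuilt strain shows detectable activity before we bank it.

We will analyse the existing oleate cultures in the ordinary way. Growth medium becomes a concern when the transporter handles oleoyl-CoA well, as ABCD2 and ABCD3 do. That substrate apparently competes with ATP, so those proteins must be tested after growth on ethanol. Our strain expresses ABCD1, which prefers longer chains and remains clearly detectable on oleate. No regrowth is needed.

1. We will subtract counting background and calculate each rate as (labelled CO₂ + acid-soluble products) / (time × cell number).
2. We will average replicate vials, treating each independent transformant as one observation.
3. We will divide the mean ABCD1 rate by the mean rate for oleate-grown vector cells and report a confidence interval. Some vector activity is normal in this host.
4. We will bank the strain if the interval lies wholly above one. A working construct should give roughly three times the vector rate or more.

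The stock record will describe the outcome as restored octanoate oxidation, since this readout depends on CoA as well as ATP.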